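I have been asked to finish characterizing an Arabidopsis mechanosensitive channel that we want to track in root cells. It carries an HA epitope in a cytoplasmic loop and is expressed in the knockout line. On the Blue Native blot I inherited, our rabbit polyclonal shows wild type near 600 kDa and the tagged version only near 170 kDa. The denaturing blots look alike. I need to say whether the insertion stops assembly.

That empty position was examined with just one antibody, on folded protein. Even a polyclonal can show a small species while missing the full complex, whose epitopes may be altered, buried, or too scarce. Denaturing blots cannot exclude this. I'll probe duplicate native blots from one extract with titrated antiserum and anti-HA. A specific full-size band on either means some complex forms. Anti-HA can fail too, so I'll also patch-clamp tagged, wild-type, and knockout protoplasts. I'll report impaired assembly or stability only if both probes show only smaller forms and function changes accordingly.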